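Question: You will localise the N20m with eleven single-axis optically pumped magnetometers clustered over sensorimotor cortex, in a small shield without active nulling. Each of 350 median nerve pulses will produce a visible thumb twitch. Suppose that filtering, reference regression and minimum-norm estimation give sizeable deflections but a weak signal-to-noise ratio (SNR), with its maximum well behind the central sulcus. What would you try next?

Model answer: Inadequate stimulation is the obvious suspect, but the twitch shows that the nerve is being driven. The telling feature is a measurement that is large without being clear. When wanted and unwanted contributions share a pattern, processing that preserves one preserves the other, and discarding that pattern can be worthwhile even at a heavy cost in signal.

Across so small an array, distant interference and some of the cortical field both appear uniform. Regression can leave enough interference to depress SNR and displace its maximum, inviting a false claim of a posterior generator.

I would try first-order homogeneous field correction, expecting about half the sensor amplitude but better SNR and a more believable location. After excluding bad channels and regressing the references, I would stack the unit orientations into N and multiply both data and lead field by I − N pinv(N). Eleven channels leave rank eight, whereas second order would leave just three.

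On identical trials, I would compare SNR with and without correction, using a 3 ms peak window and a baseline from −200 to −100 ms. I would keep it if SNR rose across participants and the maximum lay near the central sulcus.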